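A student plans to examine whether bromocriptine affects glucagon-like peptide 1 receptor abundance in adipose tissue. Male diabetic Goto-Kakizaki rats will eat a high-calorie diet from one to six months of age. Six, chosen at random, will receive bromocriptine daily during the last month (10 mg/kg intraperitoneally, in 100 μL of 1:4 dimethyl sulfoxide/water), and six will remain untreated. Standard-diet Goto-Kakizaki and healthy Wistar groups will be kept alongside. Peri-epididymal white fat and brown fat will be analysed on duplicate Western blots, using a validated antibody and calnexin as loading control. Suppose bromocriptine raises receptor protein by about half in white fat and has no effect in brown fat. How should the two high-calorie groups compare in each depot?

Because the comparison rats are untreated, the bromocriptine group also differs by a month of injections and solvent exposure. Intraperitoneal fluid reaches the epididymal fat but not the interscapular brown fat, so local irritation could in principle mimic a depot-specific effect. However, each injection contains only 20 μL of dimethyl sulfoxide, roughly 0.05 to 0.06 mL/kg for a rat of 350 to 400 g. That is a small dose, quickly diluted and absorbed. Solvent and handling would have to shift receptor abundance by tens of percent to mask or imitate your effect, which seems unlikely. Giving the controls vehicle would still make the attribution cleaner.

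I would also look at the dosing preparation. About 3.5 to 4 mg in 100 μL is more bromocriptine than I would expect to dissolve in a mostly aqueous vehicle, so the student will probably be injecting a suspension. That can still deliver active drug, provided it is mixed well before each dose. Settling would mainly add variation between animals, and it gives no reason to reverse the effect you are supposing.

Finally, bromocriptine may reduce adipocyte size and alter the protein composition of the tissue. Calnexin would have to rise by about half to erase the white-fat difference, and there is no particular reason to expect that. A total-protein stain on the same membrane would confirm it.

You should therefore expect the treated high-calorie rats to show about 1.5 times the calnexin-normalised receptor signal of the untreated high-calorie rats in peri-epididymal white fat, and about the same signal in brown fat. Average the duplicate blots for each rat and compare the six animals per group within each depot. The standard-diet and Wistar groups will show whether the increase moves receptor abundance towards or beyond their levels.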